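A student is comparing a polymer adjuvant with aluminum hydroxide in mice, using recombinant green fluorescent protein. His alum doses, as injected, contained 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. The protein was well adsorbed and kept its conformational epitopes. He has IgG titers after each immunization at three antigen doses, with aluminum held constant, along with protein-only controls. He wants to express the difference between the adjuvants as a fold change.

A titer reflects antigen dose, formulation and the individual mouse, and these influences act roughly multiplicatively. At one dose and bleed, we can therefore write log titer = m + a + e, where m is the baseline, a is the formulation's effect and e is variation among animals. Subtracting group means cancels m and estimates the difference in a.

Because a includes the buffer, that difference can mislead when alum is prepared with very little salt. Limited evidence suggests that such alum can immunize weakly despite excellent adsorption. Here, though, the injected mixture contained 140 mM NaCl. Ionic strength is half the sum of each ion's concentration times its squared charge, so the salt alone gives ½(140 + 140) = 140 mM. This is near physiological, and the ordinary comparison stands.

For each dose and bleed, he should calculate d, the mean log10 titer with polymer minus that with alum. The fold change is 10^d, and transforming the limits of a Welch confidence interval in the same way gives its uncertainty. Repeating the calculation against protein alone shows what each adjuvant adds.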